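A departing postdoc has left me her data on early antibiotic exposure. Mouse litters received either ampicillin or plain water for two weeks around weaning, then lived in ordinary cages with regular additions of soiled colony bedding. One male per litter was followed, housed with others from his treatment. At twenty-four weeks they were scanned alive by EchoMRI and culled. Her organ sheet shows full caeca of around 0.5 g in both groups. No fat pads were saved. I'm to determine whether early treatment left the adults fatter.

Most people would start by comparing the scanned grams of fat, and here that is the right thing to do.

I did pause over the antibiotics, because they can enlarge the caecum during treatment. In germ-free mice, where it reaches several grams, its contents can be scored inconsistently as fat, and antibiotic enlargement might do likewise, though that is unconfirmed. Adjusting body weight or rescanning without the organ doesn't solve that problem, so it calls for fat depots weighed by a blinded dissector.

These mice, though, were scanned months after dosing ended, and the organ sheet shows ordinary half-gram caeca in both groups. What matters is the gut at the time of the scan. There was no excess content to misread, so I don't need the missing fat pads.

My plan is the standard one.

1. I'll match the scan records to animal, treatment and cage, and confirm that the routine calibration was logged.
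2. I'll screen for entry errors, such as fat and lean mass adding up to more than body weight.
3. I'll plot individual fat masses by treatment, then plot fat against lean mass.
4. I'll fit scanned fat = intercept + treatment effect, with cage as a random effect. There is only one mouse per litter, so litter needs no separate term.
5. I'll refit with slope × lean mass added, which distinguishes being fatter for a given size from being larger overall. I'll inspect the residuals and use log fat if the spread grows with the mean.
6. I'll report both estimates with 95% confidence intervals, together with body weight, lean mass and the numbers of animals and cages.

One sentence in the methods will record that caecal weights were normal and similar. Beyond that, I'll interpret any difference in scanned fat as a difference in adiposity in these adult males.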